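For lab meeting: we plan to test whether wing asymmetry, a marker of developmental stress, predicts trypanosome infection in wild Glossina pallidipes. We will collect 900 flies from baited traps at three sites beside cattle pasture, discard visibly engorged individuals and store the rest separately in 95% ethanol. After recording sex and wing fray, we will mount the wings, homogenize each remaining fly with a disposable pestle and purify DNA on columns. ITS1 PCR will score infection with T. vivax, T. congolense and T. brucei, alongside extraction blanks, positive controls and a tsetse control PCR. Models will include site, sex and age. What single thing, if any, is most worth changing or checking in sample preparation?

The design treats a positive PCR as an infected fly. That requires DNA to survive storage, amplify reliably, belong to the fly tested and come from parasites that have established in it.

The first three requirements are reasonably covered. Ethanol preserves DNA well, columns remove most pigment and blood inhibitors, and the tsetse PCR exposes gross failures. Separate storage and disposable pestles limit carryover, which the blanks monitor.

The fourth is weaker. Consider a fly that fed on a parasitaemic cow three days before capture. Like most tsetse, it resists infection, and the ingested trypanosomes die in its gut. Now hungry, it enters a baited trap with a flat abdomen and passes the engorgement screen. Parasite DNA can remain detectable for days after a meal, however, and ITS1 is a multicopy target, so the homogenate may score positive while every control behaves perfectly. Beside cattle pasture, such flies could make up a substantial share of positives.

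A sample of 900 might absorb this error if it were merely noise. But if developmentally stressed flies have smaller reserves and feed more often or on different hosts, asymmetry could predict recent ingestion without affecting susceptibility. Adjusting for site, sex and age would not remove that association.

Anatomy offers a way to separate the two. Meal residue lies mainly in the abdomen, whereas mature T. vivax and T. congolense infections occupy the mouthparts. Excluding the abdomen sacrifices midgut-only infections and some sensitivity for T. brucei, because the salivary glands extend into it. Mature T. brucei infections are usually too rare to support their own analysis at this sample size, so that cost is acceptable.

The main risk is therefore mistaking blood-meal DNA for infection. Remove each abdomen with a clean blade before homogenizing, and score infection from the head, proboscis and thorax.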